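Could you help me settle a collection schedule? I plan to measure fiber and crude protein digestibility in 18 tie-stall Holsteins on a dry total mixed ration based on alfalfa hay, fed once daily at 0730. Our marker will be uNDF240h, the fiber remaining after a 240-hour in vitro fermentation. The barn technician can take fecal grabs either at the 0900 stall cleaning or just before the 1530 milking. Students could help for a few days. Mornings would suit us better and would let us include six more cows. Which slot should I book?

Of those two, book 1530, but use your students to sample around the clock if you can.

In cows fed like yours, fecal uNDF240h can rise and fall over the day. The low point of that cycle comes 0–4 hours after feeding, so 0900 grabs can understate both digestibilities. Six more cows sampled at 0900 would share the same bias.

My preferred plan has three steps.

1. Take feces from every cow every 2 hours for 72 hours, and sample the ration on each day.
2. Mix equal dried weights into one composite per cow per 24 hours. You will still make 36 collections per cow, but assay only three samples. These track the mean of the grabs, though their agreement with total collection has not been established.
3. Measure marker, neutral detergent fiber and crude protein on a dry matter basis. Calculate digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)], and average within cow.

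If that is too much labor, 1530 falls 8 hours after feeding, when values resemble the daily composite. The evidence for that timing is limited, and it may differ even in a similar herd. Do not trust differences of a few percentage points from one sampling time. If your conclusion will depend on the afternoon samples, check them first.

1. Choose four to six cows.
2. Cover every 3-hour slot over three days. Collect at 0, 9 and 18 hours after feeding on the first day, at 3, 12 and 21 hours on the second, and at 6 and 15 hours on the third. Pool these by cow.
3. Make a separate pool for each cow from 1530 grabs on those days.
4. Calculate digestibility from both pools and compare them within cow.

Keep 1530 if the differences are small and mixed in sign. Otherwise, test another hour or go with the full composites.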